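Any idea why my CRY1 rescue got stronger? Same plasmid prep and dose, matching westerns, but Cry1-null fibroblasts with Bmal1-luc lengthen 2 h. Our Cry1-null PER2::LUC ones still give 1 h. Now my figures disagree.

My best bet is a difference between cell lines, since the PER2::LUC result hasn't moved. Separately derived fibroblasts can respond differently to the same amount of CRY1. The reporter may matter too: PER2::LUC puts luciferase on CRY1's binding partner, whereas Bmal1-luc leaves PER2 native. In SCN, fusion lines can lengthen roughly half as much with added CRY1, though the cause is uncertain and fibroblasts may differ.

Compare absolute periods first. If the Bmal1-luc cells start an hour shorter and both finish at the same value, they may simply have had further to go.

Next, consider which cells produce the light. If Bmal1-luc is cotransfected with CRY1, you mostly record rescued cells, whereas PER2::LUC also reports untransfected ones, diluting the shift despite matching westerns. Selecting or sorting for CRY1 expression would fix that. Also refit both datasets over the same window, omitting day one, because early transients can skew period.

The quickest experiment is to run both lines together with empty vector and half, usual and double the CRY1 dose, keeping total DNA, medium and synchronisation constant. Use three or four dishes each, then confirm in two more runs. If the gap vanishes, it was probably variation between runs. If it persists and you need to know why, put Bmal1-luc and Per2-luc promoter reporters into one parental line. If those agree, test the fusion by comparing several lines with and without it, using the same fluorescent clock reporter.

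Your figures already agree that CRY1 lengthens period. Show each line against its own control, name its reporter and state that the size differs.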